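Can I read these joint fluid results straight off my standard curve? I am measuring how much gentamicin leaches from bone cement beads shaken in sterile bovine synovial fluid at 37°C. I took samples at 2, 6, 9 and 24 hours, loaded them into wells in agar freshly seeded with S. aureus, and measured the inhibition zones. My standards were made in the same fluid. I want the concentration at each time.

Yes. Those hours would need more thought if S. aureus were growing in the shaken fluid, where it forms microscopic aggregates by around 6 hours and visible clumps by around 9, possibly changing its drug response. That schedule differs between labs and needs checking locally.

Your fluid is sterile, though, so nothing is aggregating, and every sample meets the same fresh lawn. Fit zone diameter against log concentration for the standards, interpolate your samples, and correct for dilution. Dilute and repeat any sample that exceeds your highest standard.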